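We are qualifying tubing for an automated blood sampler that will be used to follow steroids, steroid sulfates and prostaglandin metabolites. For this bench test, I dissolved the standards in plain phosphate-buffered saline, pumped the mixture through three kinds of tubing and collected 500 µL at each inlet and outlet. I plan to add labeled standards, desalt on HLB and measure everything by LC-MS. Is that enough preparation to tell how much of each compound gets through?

Yes, that is enough. These compounds become harder to recover from plasma, where they bind to proteins and can be lost when those proteins are precipitated. That is when a brief treatment with proteinase K before precipitation is worthwhile. Your standards are in saline with no protein, so neither digestion nor precipitation has a job to do.

1. Add labeled standards directly to each collection tube and mix.
2. Condition the HLB with methanol followed by water, and load the sample.
3. Rinse with water and then 5% acetonitrile to remove the salts.
4. Elute with acetonitrile, dry, and redissolve in your starting mobile phase.
5. Quantify against calibrators prepared in the same saline and extracted alongside the samples.

For each compound, calculate percent transmission as 100 × outlet concentration/inlet concentration. Use several separate lengths of each tubing, and pump a saline blank through each type to look for interfering leachates. The answer will describe transmission in buffer, so validate blood collection and extraction separately when you reach that stage.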